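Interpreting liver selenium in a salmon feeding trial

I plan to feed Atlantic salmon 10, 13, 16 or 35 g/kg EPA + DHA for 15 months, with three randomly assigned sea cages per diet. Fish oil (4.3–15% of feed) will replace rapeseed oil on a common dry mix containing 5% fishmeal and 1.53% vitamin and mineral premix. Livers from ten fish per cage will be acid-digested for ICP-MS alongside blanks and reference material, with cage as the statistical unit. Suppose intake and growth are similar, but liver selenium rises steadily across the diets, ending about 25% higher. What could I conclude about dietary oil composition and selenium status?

Acid digestion and ICP-MS measure total liver selenium, which reflects how much the fish eat and how they absorb, distribute and retain it. Could the fish oil simply be supplying more? Selenium in marine ingredients is mostly bound to protein, so little ends up in the oil. Even allowing roughly 0.1 mg/kg in the oil, replacing about 11% of the feed adds only 0.01 mg/kg, against perhaps 0.5 mg/kg from the common dry mix. With similar intake, that difference of about 2% is far too small to explain a 25% rise.

Provided the trend holds across your twelve cage means, you could conclude that replacing rapeseed oil with fish oil raises liver selenium concentration at essentially the same selenium intake. Random assignment supports a causal reading, and the graded response strengthens it. Attribute the effect to oil composition, since other lipids change along with EPA and DHA. Report it as a roughly 25% increase in this marker of selenium status, with its confidence interval.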